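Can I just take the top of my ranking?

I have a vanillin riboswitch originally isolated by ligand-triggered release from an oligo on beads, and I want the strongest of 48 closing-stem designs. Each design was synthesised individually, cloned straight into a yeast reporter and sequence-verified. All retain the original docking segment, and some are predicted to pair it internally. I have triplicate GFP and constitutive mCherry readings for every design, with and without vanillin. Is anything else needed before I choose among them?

Yes, you can take the top, after routine confirmation.

Internal pairing of the docking segment matters when candidates must survive Capture-SELEX to reach the assay. RNAs that cannot anneal to the bead oligo are washed away, and a strong regulator can vanish with them. In that setting, a parallel column selection and a deep screen of its late pools can be worth the effort.

Your designs went directly from synthesis into yeast, and you measured all 48. No hybridisation step stood between any design and its reading, so none could have been lost that way. The parent's history does not bias a comparison within this set, and a column would have nothing to recover.

Subtract autofluorescence, divide GFP by mCherry, and then divide the value without vanillin by the value with it. Rank the designs on their replicate averages. Make sure the leaders express well without ligand, because readings near background give unstable ratios. Retransform the best few, check dose response and specificity, and keep the strongest one that holds up, whether or not its docking segment is paired.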